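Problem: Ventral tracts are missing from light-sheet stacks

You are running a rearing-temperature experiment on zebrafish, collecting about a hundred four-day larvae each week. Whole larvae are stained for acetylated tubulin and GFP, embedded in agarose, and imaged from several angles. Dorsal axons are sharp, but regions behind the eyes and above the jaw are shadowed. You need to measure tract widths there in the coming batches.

Most people respond by dissecting their paraformaldehyde-fixed larvae. This removes the obstruction, but takes roughly a working day per hundred brains.

The faster remedy starts with fresh larvae and a different fixative, trichloroacetic acid (TCA). Existing paraformaldehyde stocks may not digest the same way.

1. Anesthetize the next batch and leave it overnight at 4°C in 2% TCA made in PBST (PBS with 1% Triton X-100).
2. Wash well, then rock for 10–20 minutes in PBS containing 1 mg/mL collagenase.
3. Halt digestion with PBST washes once bodies loosen, and no later than 20 minutes.
4. Swirl gently in a dish. The bodies disintegrate, leaving whole brains ready for blocking and antibody staining of both markers.

If brains fragment, shorten the digestion. Preservation has only been judged qualitatively, so compare tract continuity and width with a few hand-dissected brains, and prepare all temperature groups identically. Stay with paraformaldehyde and dissection if you need native GFP fluorescence, clear bright-field morphology or an antigen that TCA damages.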